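On a quick reading, I'd have called antibody and complement equally good at making neutrophils eat beads, since both work when a pipette presents the bead. In suspension, though, many complement-coated beads stay stuck outside. Firm, prolonged contact possibly pushes the cell past the weaker coating's shortcomings.

My other reading concerns APC, a protein that promotes ubiquitin tagging of β-catenin. With kinases at full strength, so much gets tagged anyway that good and poor APC variants look alike. Restraining one kinase separates them. Both assays make success so easy that real deficits disappear.

Now for the job on my desk.

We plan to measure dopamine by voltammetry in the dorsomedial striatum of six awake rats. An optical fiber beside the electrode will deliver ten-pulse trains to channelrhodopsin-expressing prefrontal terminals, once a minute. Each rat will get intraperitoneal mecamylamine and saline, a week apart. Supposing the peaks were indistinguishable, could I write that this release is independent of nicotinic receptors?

The train is my pipette, or my fully active kinase. A partly blocked receptor population is my weak coating or poor variant. If the stimulus makes release easy enough, I'd see normal peaks and write off receptors that matter. This is only a shared pattern, since the mechanism hasn't been tested for dopamine, and I can't assume that milder stimulation would help as milder conditions do in those assays.

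What is known comes from mice. Even 10 mg/kg systemically can leave corticostriatal optogenetic dopamine intact while sharply lowering sensory-evoked release, and local delivery takes away about 60% of the optogenetic response. Rats may behave similarly, so I could claim only that the injection had no detectable effect.

To test dependence, I'll replace the fiber with an optofluid cannula aimed at the electrode's recording site. I'll start from the mouse settings, 2 µg/µL at 0.06 µL/min for ten minutes, and compare post-infusion peaks, normalised to baseline, between drug and saline in each rat.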